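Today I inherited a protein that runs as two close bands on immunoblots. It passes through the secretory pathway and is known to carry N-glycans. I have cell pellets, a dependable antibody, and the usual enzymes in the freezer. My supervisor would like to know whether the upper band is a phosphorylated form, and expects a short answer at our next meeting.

A band's position arises from the polypeptide and all its modifications together, and their effects need not simply add. Glycans might disguise the contribution of a phosphate. They, or the fold, might also shelter it. I could therefore see two bands after phosphatase, two after PNGase F, and only one after both. Even with a shifting control protein, separate digests cannot justify answering no.

I will plan four tubes from the outset: neither enzyme, one, the other, and both. All get protease inhibitors, no phosphatase inhibitors, and equal incubations. My sequence is SDS denaturation, nonionic detergent, PNGase F, then phosphatase with its cofactors.

On the blot, I will mainly ask whether phosphatase closes the gap in deglycosylated material. If so, with signal preserved and no closure using dead enzyme, my answer is "probably." If PNGase F suffices, N-glycans explain the pair. If nothing closes it, other causes become likelier, but resistant phosphate remains conceivable.

Little evidence says how general this behavior is, so I would follow up with Phos-tag on deglycosylated protein.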